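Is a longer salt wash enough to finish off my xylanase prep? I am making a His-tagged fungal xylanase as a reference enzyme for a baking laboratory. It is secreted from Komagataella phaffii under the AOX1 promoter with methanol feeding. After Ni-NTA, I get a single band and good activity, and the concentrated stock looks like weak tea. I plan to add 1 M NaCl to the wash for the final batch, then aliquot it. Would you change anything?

Yes, I would test a wash with the zwitterionic detergent LDAO (lauryldimethylamine N-oxide). Your host, also known as Pichia pastoris, can produce a yellow pigment on methanol that attaches tightly to secreted proteins. That would explain a tea-colored stock with a perfect gel. The attachment probably combines hydrophobic, electrostatic and hydrogen-bonding contacts, and 1 M NaCl does not break it. Do not swap in whichever detergent is on the shelf, as Triton X-100 leaves the color untouched.

Prepare buffer A, which is 20 mM Tris and 150 mM NaCl at pH 8.0. Gravity flow is fine.

1. Dialyze the supernatant against PBS and apply it to Ni-NTA. Avoid loading a redissolved ammonium sulfate pellet directly, since it may bind badly.
2. Pass through 20 bed volumes of A plus 20 mM imidazole.
3. Strip the pigment with 20 bed volumes of A plus 1% LDAO, and save this fraction.
4. Flush out the detergent with 30 bed volumes of A.
5. Recover the enzyme in A plus 300 mM imidazole.

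This procedure comes from nanobody work, and I cannot promise that a xylanase will tolerate it. Try a small aliquot alongside one that gets no LDAO. Bring the eluates to the same protein concentration and record full spectra with elution buffer as the blank. You want the broad band around 400 nm gone, with no measurable signal between 350 and 500 nm. Run the saved fraction on SDS-PAGE to see whether enzyme leaked, and assay both eluates on xylan.

If specific activity drops, try 0.1–0.5% LDAO and scan again, because those lower levels may not clear the color. If the enzyme cannot take LDAO at all, try hydrophobic interaction chromatography, or cation exchange if it is stable below its isoelectric point. Measure leftover detergent if the baking laboratory's assays are sensitive to it.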